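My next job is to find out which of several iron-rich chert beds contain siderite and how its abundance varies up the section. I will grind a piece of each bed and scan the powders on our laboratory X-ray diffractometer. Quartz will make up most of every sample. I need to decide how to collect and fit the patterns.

Quartz would complicate things if I were indexing enclosed nanocrystals in a TEM foil, where host and double-diffraction spots can be assigned to the inclusion. There I might let the electron beam fade the quartz spots, checking that the mineral survived.

These are powder X-ray scans, however. The quartz will stay crystalline, and its peaks simply add to those of the other phases at known positions. Waiting would gain nothing. I will take the first adequately counted scan of each bed and run the usual Rietveld fit with quartz included.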